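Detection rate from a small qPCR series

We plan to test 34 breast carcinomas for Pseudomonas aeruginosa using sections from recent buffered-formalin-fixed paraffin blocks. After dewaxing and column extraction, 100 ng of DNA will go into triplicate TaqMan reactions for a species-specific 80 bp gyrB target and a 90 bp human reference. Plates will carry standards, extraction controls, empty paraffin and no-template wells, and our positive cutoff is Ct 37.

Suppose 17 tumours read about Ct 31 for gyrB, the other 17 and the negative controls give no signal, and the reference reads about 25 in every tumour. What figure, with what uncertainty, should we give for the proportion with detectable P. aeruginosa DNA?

The obvious figure is 17 of 34, or 50%. The positives are well inside the cutoff, and the blank extraction, paraffin and no-template controls argue against contamination during processing.

Formalin fragments and crosslinks DNA, so it is reasonable to ask whether the 17 negatives were simply too degraded to amplify. If so, their human reference should be late or absent. Instead it reads about Ct 25 in every tumour, roughly what 100 ng of reasonably amplifiable DNA should give, with no difference between positives and negatives. The reference amplicon is also slightly longer than the gyrB target, at 90 versus 80 bp, so it is a fair test of fragmentation in the same fixed tissue. Moving a sample from Ct 31 beyond the cutoff of 37 would take roughly a 60-fold loss of amplifiable template, and damage or inhibition on that scale would not leave the reference unchanged. Degradation does not explain the negatives.

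The uncertainty to report is therefore the sampling uncertainty from having 34 tumours. The standard error is the square root of (0.5 × 0.5/34), or about 8.6 percentage points, and the Wilson 95% interval extends about 16 points either side.

The straightforward reading holds. Report that P. aeruginosa DNA was detectable in 17 of 34 tumours, or 50% (95% Wilson confidence interval 34% to 66%), at a cutoff of Ct 37.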